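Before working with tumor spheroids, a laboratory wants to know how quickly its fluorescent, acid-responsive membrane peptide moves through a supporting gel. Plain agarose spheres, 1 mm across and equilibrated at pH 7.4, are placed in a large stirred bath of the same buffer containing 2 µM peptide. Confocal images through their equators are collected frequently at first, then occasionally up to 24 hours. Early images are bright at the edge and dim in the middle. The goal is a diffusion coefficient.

Start with what produces the signal. Local fluorescence is proportional to mobile peptide, C, plus any retained peptide, B. Conservation of material gives

∂C/∂t = D∇²C − ∂B/∂t,

where D is the diffusion coefficient and t is time.

In a large living spheroid, B can dominate. A pH-low insertion peptide such as variant 3 enters membranes in the acidic interior, and its retention is the likely reason that the core can far outshine the rim after a day. Fitting diffusion alone would then be misleading.

These spheres are plain agarose at pH 7.4. They have no membranes to receive the peptide and no cells to produce acid. The insertion term is therefore zero, and ordinary diffusion applies:

∂C/∂t = D(∂²C/∂r² + (2/r)∂C/∂r),

where r is distance from the center.

Each sphere, of radius R, starts empty, and the stirred bath holds the concentration just inside its surface at a constant Cs. Substituting u = rC reduces the problem to one-dimensional diffusion, whose sine-series solution gives

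C(r,t)/Cs = 1 + (2R/(πr)) Σ [(−1)^n/n] sin(nπr/R) exp(−n²π²Dt/R²),

with the sum taken over positive integers n. This predicts a dim center that gradually fills until the profile is flat.

To obtain D, proceed as follows:

1. Measure R for each sphere and subtract the background of a peptide-free sphere.
2. Average intensity in concentric rings at every time point.
3. Divide each ring by its final plateau intensity, which estimates C/Cs and compensates for fixed optical attenuation.
4. Fit the early profiles together by least squares, with D as the shared parameter.
5. Inspect the residuals and confirm that separate time points give similar values.

The early inward decline can be read directly as incomplete penetration. The fitted coefficient describes movement through this gel, and no correction for acid-driven retention is required.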